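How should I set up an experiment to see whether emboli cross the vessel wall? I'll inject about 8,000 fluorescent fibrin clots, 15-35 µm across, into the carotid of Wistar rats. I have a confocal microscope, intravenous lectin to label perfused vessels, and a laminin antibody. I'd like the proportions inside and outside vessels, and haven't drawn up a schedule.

Best answer: Telling inside from outside is the usual worry, but lectin and laminin cover that. The harder problem is following a slow process with a perishable marker, which may be gone before you score it. Anaplasma counts come out low for this reason, since the bacterial compartments being counted start emptying overnight. If your clots clear first, you could mistake finding none outside for proof that none crossed.

Although they last days in mice, clots this small can be undetectable in rat vessels and parenchyma by 24 hours. Evidence is sparse and the route unknown. Pilot immediately after injection and at 1, 3, 6 and 24 hours, with a low dose of differently coloured polystyrene beads to verify delivery, and score fibrin while enough remains. For crossing over days, use 15-25 µm beads through day seven, without applying their proportions to fibrin.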